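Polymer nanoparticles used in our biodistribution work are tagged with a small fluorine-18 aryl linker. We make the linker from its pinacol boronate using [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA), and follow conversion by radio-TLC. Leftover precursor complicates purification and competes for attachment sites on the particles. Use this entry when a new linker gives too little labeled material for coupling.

1. Hold the boronate at 7 µmol for now. Adding more increases cleanup, and the shortfall may come from mixing all the reagents together.
2. Prepare it in 300 µL of DMA, and prepare about 4.9 mg of copper complex in another 100 µL. A shared stock would defeat step 4.
3. Dry the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate and add 200 µL of n-butanol. Low base and a final 1:2 alcohol-to-DMA ratio favor labeling.
4. **Stir the fluoride with just the copper for 5 minutes at room temperature.** This can about double conversion from a small charge, possibly by forming a copper–fluoride complex.
5. Add the boronate, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL of water.
6. Run replicates with and without step 4, because its support is limited to one substrate. Do not count on it for ortho-hindered linkers. Adjust loading only with the stir included.
7. Check identity by HPLC co-injection and separation against a protodeboronated standard, since that byproduct can also couple to particles.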